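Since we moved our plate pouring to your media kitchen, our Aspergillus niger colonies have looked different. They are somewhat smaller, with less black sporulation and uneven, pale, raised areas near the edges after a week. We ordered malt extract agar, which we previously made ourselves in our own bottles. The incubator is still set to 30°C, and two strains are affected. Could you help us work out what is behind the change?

The likeliest cause is that our malt extract agar differs from the one you made. The name covers recipes with different amounts of malt, peptone and glucose, and different pH values, and two strains changing together points to the plates. Please send us your recipe, brand and water source, plus the batch label from our plates, so that we can compare them.

Trace metals are the next possibility, particularly if you used tap water. A. niger needs copper for its black pigment, and purified water with some malt extracts supplies too little. The usual supplement is 5 mg of copper sulphate pentahydrate and 10 mg of zinc sulphate heptahydrate per litre. We should also check our heating and pouring, since long hot holding degrades the medium, and thin or dry plates give smaller colonies.

Please look at the pale areas under a stereomicroscope. Firm, rounded bodies would suggest sclerotia, which the detergent Triton X-100 can induce on malt extract agar while also restricting colony size. Whether washing residue can do the same is uncertain, but if you see them, we will check for Triton in our recipe or dispenser and pour a batch from thoroughly rinsed bottles.

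The quickest test is to inoculate one spore suspension onto your old recipe made by you, your ingredients prepared by us, and our medium with and without the metals. Use three 25 mL plates of each, unsealed, for a week at 30°C. If both batches of your recipe look right, the formulation is responsible, and if only yours does, it is our water, glassware or processing.

Transfer a pale patch to your old medium too, where normal growth would rule out a stable variant. Meanwhile, use your own plates for ongoing comparisons.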